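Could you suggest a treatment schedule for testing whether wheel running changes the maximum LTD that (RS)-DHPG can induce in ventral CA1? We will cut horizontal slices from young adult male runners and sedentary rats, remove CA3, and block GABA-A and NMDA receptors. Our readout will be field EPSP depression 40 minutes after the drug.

Build a concentration–response curve for each group. The usual 100 µM produces roughly half-maximal LTD in these slices, so runners could differ at that concentration through drug sensitivity alone.

Apply no drug, 10, 30, 100, 300 or 1,000 µM for ten minutes, using a new slice each time. At the top concentration, verify stable fibre volleys and prevention of LTD by combined mGlu1 and mGlu5 antagonists. Confirm that 300 and 1,000 µM agree, then fit variable-slope curves. Compare EC50s to assess sensitivity, and use the fitted maxima to decide whether running changes capacity.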